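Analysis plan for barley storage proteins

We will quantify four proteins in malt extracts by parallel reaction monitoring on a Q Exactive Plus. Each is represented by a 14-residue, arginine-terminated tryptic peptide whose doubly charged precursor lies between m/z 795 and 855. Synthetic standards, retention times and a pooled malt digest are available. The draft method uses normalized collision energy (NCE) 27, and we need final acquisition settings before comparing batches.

We will use the customary search around NCE 27. That starting point misleads for short, doubly charged, arginine-terminated peptides near m/z 400-460, which seem to cleave very easily and usually need a direct collision energy of only 10-12. Our targets are much longer and heavier. For peptides of their size, NCE 27 is a reasonable start and may prove as good as any alternative.

1. We will inject the standards at NCE 21, 24, 27, 30 and 33, holding the amount loaded, gradient, isolation width and ion accumulation settings constant.

2. For each peptide, we will integrate roughly the ten strongest fragments and plot their individual and summed areas against energy. If the largest signal falls at either end, we will continue in that direction until it clearly declines.

3. We will enter and report these settings as NCE. Should direct values be needed later, we will measure them in a separate series, since the conversion is not dependable enough to transfer an optimum.

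4. We will spike the standards into the pooled malt digest and examine the fragments for interference, comparing peak shapes and ion ratios with those of the pure standards. A strong, clean fragment will serve as each peptide's quantifier.

5. We will reselect the energy from that quantifier's own curve, making sure that the qualifier ions remain strong enough for ratio checks.

6. Any new setting will be run against NCE 27 in triplicate. We will adopt it only if the gain exceeds the variation between injections. Finding no improvement is an acceptable outcome.

7. We will then fix the settings and apply them to all calibrators and malt batches.

Expectations by peptide length rest on few peptides and a single instrument, so our own curves will decide the final values.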